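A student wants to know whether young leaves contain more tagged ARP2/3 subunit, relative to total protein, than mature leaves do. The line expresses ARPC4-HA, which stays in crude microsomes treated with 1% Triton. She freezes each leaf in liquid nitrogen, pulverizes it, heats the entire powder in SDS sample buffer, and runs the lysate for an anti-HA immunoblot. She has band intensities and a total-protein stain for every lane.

Background-corrected antibody signal can be written as S = k × r × N. Here N is the starting amount of subunit, r is the fraction surviving any permeabilization and tissue washes, and k is detection efficiency. Signals track amounts only when k and r match between samples.

In aldehyde-fixed leaf cells, detergent can carry ARP2/3 into washes that are discarded, making r small. Triton resistance in microsomes describes a different preparation and cannot supply r. That is the reason for crosslinking with MBS before and during aldehyde fixation, which lets the complex tolerate dilute Triton. Saponin has not been shown to achieve the same.

This student puts the whole powder into SDS and loads the resulting extract. No tissue wash is discarded, so r is effectively 1 and MBS has no role.

The usual calculation therefore follows. Run both ages on one membrane to keep k comparable, and confirm linearity with a dilution series. With T as each lane's total-protein signal, relative abundance is (S/T for young leaves) ÷ (S/T for mature leaves). Estimate its uncertainty from independent plants.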